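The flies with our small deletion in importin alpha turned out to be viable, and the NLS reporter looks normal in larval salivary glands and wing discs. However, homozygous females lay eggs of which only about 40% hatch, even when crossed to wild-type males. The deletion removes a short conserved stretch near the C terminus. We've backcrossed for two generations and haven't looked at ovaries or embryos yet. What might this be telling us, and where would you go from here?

This looks like a maternal effect. Early embryos run their rapid divisions on maternal importin alpha, which regulates spindle and nuclear envelope assembly as well as import, so a mild defect could show up only there. That would fit especially well with importin alpha2, which is important in oogenesis. Your larval reporter could miss a cargo-specific defect or be covered by paralogues, or possibly by spare importin alpha.

First, though, exclude a linked mutation, since two backcrosses remove little nearby background. Put the deletion over a deficiency or an independent null and cross those females to wild-type males, alongside homozygotes, heterozygotes and background controls. Count about 200 eggs per genotype in triplicate, scoring hatching after 36 hours at 25 °C. Persistently poor hatching implicates your gene, and rescue with a genomic transgene would confirm it. If hatching recovers, keep backcrossing or test an independent allele.

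Meanwhile, stain 0 to 2 hour embryos for DNA and tubulin. Abnormal spindles or uneven nuclei suggest a mitotic defect, while no divisions suggest failed fertilisation, meiosis or activation. Use well-mated females, since unfertilised eggs mimic early arrest. If the eggs are small, stain ovaries with phalloidin for ring canal and nurse cell dumping defects.

Also blot ovary extracts, using an antibody that binds outside the deletion. Reduced protein suggests a dosage problem, whereas normal levels would make me look for a lost binding partner, starting with the export factor CAS. In that case, stain for importin alpha itself, since poor recycling could trap it in nuclei even where the reporter looks normal.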